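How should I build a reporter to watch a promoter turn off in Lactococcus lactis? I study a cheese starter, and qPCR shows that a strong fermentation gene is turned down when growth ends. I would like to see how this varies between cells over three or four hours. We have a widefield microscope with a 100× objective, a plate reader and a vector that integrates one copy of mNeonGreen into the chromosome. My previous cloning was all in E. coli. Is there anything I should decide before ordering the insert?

One chromosomal copy on a widefield microscope leaves you little brightness to spare. You need an ssrA degradation tag to clear old protein, and E. coli experience would suggest ASV. In Streptococcus pyogenes, however, ASV makes single-copy mNeonGreen almost invisible. LDD, often used as the non-degradable control, stays visible and loses about half its signal within three hours of a translation block. The evidence covers one strain, promoter and fluorophore, so treat LDD as a candidate to test in Lactococcus.

1. Order codon-optimized mNeonGreen followed by your species' full ssrA tag, with the last three residues changed to LDD, and a stop codon. Derive ASV by PCR for comparison.

2. Integrate these, plus untagged and promoterless controls, at the same site, since location affects expression.

3. Use a defined medium with low autofluorescence that supports your strain, because rich broth can mask plate-reader signals. Image growing cells at 100×, starting near 300 ms. Reject any variant that does not clearly exceed the promoterless control. This step matters most, as decay rates predict brightness poorly.

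4. Confirm susceptibility, then give exponential cultures 100 µg/mL spectinomycin or water. From background-subtracted readings, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Choose the mildest visible variant that fades enough within your window.

5. Image during growth, at arrest and hourly afterward. With a half-life near three hours, complete shutdown means losing about 20% by one hour, 50% by three and 60% by four. Expect dimmer cells that you can still see.

6. Repeat the translation block at arrest, when degradation may differ. Compare treated and untreated single-cell distributions before concluding that bright cells are still expressing.

A reporter this slow cannot separate shutdown times that differ by minutes. Keep the ASV strain too, since it may still serve for plate-reader assays.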